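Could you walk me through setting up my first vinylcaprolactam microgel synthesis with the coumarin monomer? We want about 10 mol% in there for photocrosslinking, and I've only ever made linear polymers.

Use precipitation polymerisation, where growing chains collapse into particles in hot water. Practise once without coumarin.

1. Dissolve 1.25 g vinylcaprolactam, 30 mg methylenebisacrylamide, 20 mg SDS and 25 mg sodium bicarbonate (to prevent hydrolysis) in 95 mL water.
2. Sparge with nitrogen for 40 minutes, then hold under nitrogen at 70 °C and 300 rpm.
3. Dissolve 1 mmol coumarin monomer, preferably one with a long spacer, in minimal degassed ethanol or DMF.
4. Inject 25 mg potassium persulfate in degassed water, wait three minutes, then feed the coumarin over 45 minutes. Added up front, a fast-reacting, hydrophobic monomer with a short spacer may form particles that exclude vinylcaprolactam. Expect milkiness within about 15 minutes.
5. After six hours, cool, filter through glass wool and dialyse for a week.

Exclude light throughout, and check size by DLS at 20 and 50 °C and incorporation by UV absorbance. If the particles are coumarin-rich and barely shrink, feed later or use less. If lumps form, double the SDS or try 5 mol%, often enough for photocrosslinking.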